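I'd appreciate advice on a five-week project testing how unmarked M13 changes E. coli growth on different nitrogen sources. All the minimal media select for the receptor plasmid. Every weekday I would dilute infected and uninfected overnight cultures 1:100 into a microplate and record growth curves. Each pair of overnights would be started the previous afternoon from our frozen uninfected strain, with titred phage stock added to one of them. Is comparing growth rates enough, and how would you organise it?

Yes, an ordinary paired comparison suits this project.

Weeks of daily dilution become a concern when each culture founds the next and no fresh hosts enter. Under those conditions M13 can be lost from most populations, even with the plasmid under selection, and the bacteria's own adaptation can disguise the loss. Your cultures begin again from the freezer and the phage stock for every run. You have a set of short, independent infections, so there is no passaged line to sustain with extra ancestral cells.

I would organise the work as follows.

1. Grow one starter to exponential phase at 37 °C and split it, so both treatments share a history and carry the pili needed for infection.
2. Add phage to one half at a fixed dose, such as ten plaque-forming units per cell. Give the other half the same volume of phage-free buffer, and grow both overnight.
3. Dilute each 1:100 into every test medium, with three wells per combination and a blank for each medium. Vary the layout between days, and change tips to keep phage out of the controls.
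4. Read optical density every ten minutes with constant temperature and shaking.
5. Subtract the blanks and fit the slope of ln(OD) against time during exponential growth, using the same density window for both treatments.
6. Average the replicate wells. For each medium and day, subtract the uninfected rate from the infected rate.
7. Report the mean difference and its confidence interval for each nitrogen source, counting days as replicates. To ask whether the effect depends on the source, test the interaction between infection and medium, with day as a block.

Go ahead with your design, and interpret the differences as the short-term effect of M13 infection in each medium.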